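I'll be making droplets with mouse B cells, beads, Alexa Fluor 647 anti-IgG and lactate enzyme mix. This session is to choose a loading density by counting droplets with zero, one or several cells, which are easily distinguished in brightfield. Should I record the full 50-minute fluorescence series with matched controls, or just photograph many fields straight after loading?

Best answer: Your recipe encloses live cells with a reporter and a second assay, an arrangement in which they can jointly ruin a signal and bias which cells get measured. Indeed, with this mix many B cells destroy Alexa Fluor 647 fluorescence, probably by oxidation, and their IgG output becomes unmeasurable.

That may well happen in your chamber. To distort a result, though, the dye must contribute to the measurement or decide which droplets are included. Your counts come from brightfield, where a cell is equally visible whether or not its droplet fades.

Take the photographs. Count several hundred droplets per density across scattered fields, tally the three classes, and choose the density giving plenty of singles with acceptably few multiples.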